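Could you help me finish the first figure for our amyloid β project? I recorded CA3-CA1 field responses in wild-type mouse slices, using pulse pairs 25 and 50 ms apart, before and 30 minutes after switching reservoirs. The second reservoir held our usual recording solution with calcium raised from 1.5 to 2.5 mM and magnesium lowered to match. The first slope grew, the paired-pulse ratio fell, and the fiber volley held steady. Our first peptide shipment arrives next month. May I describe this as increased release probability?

Yes, the standard reading applies. Extra care is needed when tissue has been exposed to amyloid β, where a flat ratio can coexist with altered release, possibly because oligomers desensitize resting AMPA receptors. Your slices are wild-type and have received no peptide, so that concern is absent.

For each slice and interval, divide the mean second slope by the mean first slope. Compare values before and after the switch, accounting for slices from the same mouse, and plot the first slopes and fiber volleys alongside. A larger response and lower ratio with steady axon recruitment support increased release probability, as expected with more calcium. This figure needs no additional experiment.

Once you start using oligomers, release may rise at low doses or fall at high ones, so check it by FM1-43 or phluorin imaging. Adding 100 µM cyclothiazide to both groups can then provide support. The desensitization explanation is unreplicated and labs report mixed effects of that drug on the ratio, so measure its effect against time-matched controls at that stage.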